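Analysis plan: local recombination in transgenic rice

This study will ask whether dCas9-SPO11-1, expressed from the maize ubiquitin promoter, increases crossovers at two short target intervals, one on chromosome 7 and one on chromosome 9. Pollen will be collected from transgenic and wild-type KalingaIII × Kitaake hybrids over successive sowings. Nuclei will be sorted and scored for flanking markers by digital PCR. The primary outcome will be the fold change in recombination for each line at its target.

Recombinant calls in these data include false ones, which over short intervals can be as numerous as true crossovers. Their frequency ranges between experiments from negligible to several per thousand nuclei, and it biases an uncorrected ratio toward one. Since laboratories obtain differing results, we will verify both this background and construct rescue locally.

1. Eligible lines will carry genomic SPO11-1, because the corresponding cDNA fusion fails to restore fertility in Kitaake spo11-1-1 under this promoter. We will score seed set in homozygous nulls against dCas9-only controls and examine anthers for full-length protein. Rescue will not count as proof that the intact fusion is active or stimulates crossovers.

2. Hybrids will be selected for strong fusion expression, expression of individual guides and target binding. We will allow for retaining only about one percent.

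3. Every run at each interval will contain test pollen, wild-type hybrid pollen and mixed pollen from the two parents. The mixture lacks true recombinants and will define background.

4. Each sample will occupy seven wells of about 1,500 nuclei. With about a fifth genotyped, a run should yield roughly 2,100 nuclei per sample. We will schedule five runs to reach about 10,000.

5. For each sample, frequency will be total recombinant calls divided by total genotyped nuclei. Each test line will be compared only with controls pooled from the same runs and interval.

6. Fold change will be (T − B)/(W − B), where T, W and B are the test, wild-type and mixture frequencies. If these were 6, 3 and 1.5 per thousand, the estimate would be 4.5/1.5, or threefold, against an uncorrected twofold.

7. Where B approaches W, the denominator becomes unstable, and we will add runs before interpreting it.

A flat result on chromosome 9 could reflect weak expression or a resistant locus. We will therefore report each interval separately, giving raw counts and basing conclusions on the corrected fold change.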